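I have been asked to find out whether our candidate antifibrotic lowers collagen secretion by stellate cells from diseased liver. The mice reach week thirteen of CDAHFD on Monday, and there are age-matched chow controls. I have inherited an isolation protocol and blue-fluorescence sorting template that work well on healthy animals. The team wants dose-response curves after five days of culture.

Those curves depend on clean cultures, and these livers may already hold gut bacteria that aseptic handling cannot exclude. After the EGTA perfusion, all my buffers will contain penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). I will keep antibiotics in the medium, inspect daily and treat controls identically, since effects on longer cultures are unknown.

The blue template could also mix quiescent cells with fragile, droplet-rich ones that autofluoresce green. I will gate those separately against chow and check desmin, CD45 and F4/80 before attributing any drug response to stellate cells.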